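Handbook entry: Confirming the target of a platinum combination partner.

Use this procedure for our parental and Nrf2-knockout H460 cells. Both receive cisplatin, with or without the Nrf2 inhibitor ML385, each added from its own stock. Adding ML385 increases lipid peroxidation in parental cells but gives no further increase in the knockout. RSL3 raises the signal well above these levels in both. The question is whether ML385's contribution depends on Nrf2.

1. Check whether either compound needs reductive activation, because Nrf2 loss can slow payload release from Pt(IV) prodrugs. Evidence for that is mixed, so measure release whenever you use one. Cisplatin and free ML385 need no reduction, so skip that assay here.
2. Compare the combination with cisplatin alone within each genotype, showing baselines, because the lines may start at different levels.
3. Confirm headroom, since saturation could hide an increase. RSL3 has shown it.
4. Read the knockout as usual, and record that the result supports an Nrf2-dependent contribution from ML385.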